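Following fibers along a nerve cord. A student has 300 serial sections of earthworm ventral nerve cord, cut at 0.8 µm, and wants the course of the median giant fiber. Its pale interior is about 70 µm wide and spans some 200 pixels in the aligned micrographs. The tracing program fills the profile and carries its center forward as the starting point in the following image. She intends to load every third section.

Her plan is sound. Omitting sections backfires when seeds are passed along axons narrower than about 4 µm. Their interiors cover so few pixels that minor bends or alignment errors cause misses, and the extra misses outweigh the steps saved. This fiber, however, leaves about 35 µm between a central seed and its sheath, far more than such irregularities should consume in a 2.4 µm step. She should seed the first profile, propagate through the 100 selected images, and look over the finished trace as usual for jumps or sudden changes in area.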